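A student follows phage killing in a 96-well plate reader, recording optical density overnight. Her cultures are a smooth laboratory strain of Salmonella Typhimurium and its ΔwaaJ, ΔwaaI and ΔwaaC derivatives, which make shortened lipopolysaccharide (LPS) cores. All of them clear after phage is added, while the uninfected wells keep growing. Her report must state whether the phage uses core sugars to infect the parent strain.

**1. Does clearing in every infected well show that the core is unnecessary?**

No. O-antigen is attached near the end of the core, so all three mutants have lost it too. Outer membrane proteins that were shielded may now serve as receptors. The parent could be dying through a route that requires a core sugar while the mutants die through another. Optical density, like a plaque, records killing without identifying the route.

**2. What experiment should she run?**

First, she should delete waaB, removing the branch galactose Gal II while retaining O-antigen. This is the decisive strain. A silver-stained gel must show a ladder like the parent's, because thinner coverage could expose proteins again.

Next, she should complement that deletion and build ΔwaaL as a rough control with a complete core.

She should then titre the phage on every strain. Efficiency of plating is mutant titre divided by reference titre, using the parent for smooth strains and ΔwaaL for truncations.

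Finally, she should measure adsorption on all strains, including those that cleared. She can mix 0.01 phage per cell, wait 20 minutes, pellet the cells and calculate 1 − (supernatant titre / cell-free control titre). A time course on the parent will show whether that interval needs adjusting.

**3. How should she interpret and check the outcome?**

Resistance in ΔwaaB that complementation reverses means the parent's route needs Gal II, whatever the other wells did. Continued sensitivity leaves main-chain requirements unresolved. A truncation that plaques normally but adsorbs poorly suggests that the core assists attachment to rough cells. If ΔwaaL resists, O-antigen is required and the truncations are uninformative.

Evidence for route switching is narrow, so she should check it by deleting candidate protein receptors in both smooth and rough backgrounds. If the phage binds Gal II, preincubation with purified parental or complemented LPS should also block adsorption, whereas ΔwaaB LPS should not.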